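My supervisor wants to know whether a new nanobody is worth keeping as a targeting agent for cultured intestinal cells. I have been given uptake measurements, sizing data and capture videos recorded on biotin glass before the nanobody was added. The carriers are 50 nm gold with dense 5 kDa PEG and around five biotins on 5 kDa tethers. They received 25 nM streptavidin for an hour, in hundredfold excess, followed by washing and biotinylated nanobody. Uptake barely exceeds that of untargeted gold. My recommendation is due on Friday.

I cannot judge the nanobody until I know the carriers held it, and that requires streptavidin. Sparse biotin on chains no longer than the surrounding brush is largely buried. Its association constant k may be just 10²–10³ M⁻¹s⁻¹, compared with 10⁷ in solution. For concentration C and time t, occupancy is f = 1 − exp(−kCt), which gives about 1–9% here. The cells may have seen mostly untargeted gold.

Here is my plan.

1. I will make carriers with 5 kDa biotin tethers in a 3 kDa background. Exposing the biotin is the change that matters most. If the old coating must stay, I will need micromolar streptavidin.
2. I will load both coatings for an hour at 25, 250 and 2,500 nM, adding gold slowly to stirred protein to limit aggregation.
3. I will wash these samples, bring them and the original streptavidin batch to one particle concentration, and record initial capture rates on biotin glass. Sizing cannot distinguish loaded from empty carriers.
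4. I will subtract capture on blocked glass and confirm that the rates are well below the transport limit, where differences would disappear. The new coating becomes my saturated reference once its rate plateaus with protein concentration.
5. I will calculate mean loading as m = N × (rate/reference rate), with saturated loading N at most five, and the empty fraction as exp(−m). If the original batch reaches a twentieth of the reference, nearly 80% or more is empty, and I should see particles passing without sticking.
6. I will extend one incubation to distinguish slow binding from permanently hidden sites.

These estimates assume capture is proportional to protein count, and the range for k has a narrow evidence base, so my titration takes precedence. On Friday I will recommend keeping the nanobody until we have repeated uptake with demonstrably loaded carriers.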